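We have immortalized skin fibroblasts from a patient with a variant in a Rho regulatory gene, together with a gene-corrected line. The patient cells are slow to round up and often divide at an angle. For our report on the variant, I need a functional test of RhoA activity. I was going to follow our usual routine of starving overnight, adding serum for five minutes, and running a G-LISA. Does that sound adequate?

That routine tests an acute serum response, whereas your phenotype concerns division. Starvation depletes G2 cells, so a fault that appears just before mitosis could be missed and the variant wrongly called harmless. Even a growing culture would dilute it heavily.

Keep both lines subconfluent in constant serum, and time three treatments to end together.

1. Give one set vehicle alone.
2. Hold another at G1/S with 2 mM thymidine for 16–18 hours, an 8–9 hour release, and a second block.
3. Hold the last in G2 with about 9 µM RO-3306 for 16–20 hours.

Pilot these exposures for comparable DNA profiles and good survival. Harvest on ice straight from the block, since released lines may reach mitosis at different times. G2 samples should have abundant cyclin B1 and little phospho-histone H3.

Compare patient and corrected cells within each treatment at equal protein, on at least three separate occasions. Support for a G2-specific rise is narrow, and your variant may act in another phase. Because arrest can itself alter signaling, follow up any increase by testing whether Y-27632 improves rounding in freely dividing cells.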